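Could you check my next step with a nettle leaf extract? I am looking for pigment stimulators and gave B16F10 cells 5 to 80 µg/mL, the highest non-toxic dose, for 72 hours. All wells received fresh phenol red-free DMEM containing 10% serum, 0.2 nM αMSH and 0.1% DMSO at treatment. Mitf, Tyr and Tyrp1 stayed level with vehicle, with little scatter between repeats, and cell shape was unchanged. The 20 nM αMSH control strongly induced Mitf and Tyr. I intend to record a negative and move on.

Go ahead. Flat transcripts can mislead when a monoculture has no keratinocyte-type signal for an extract to amplify, and the remedy is to include a little αMSH. Your medium already supplied 0.2 nM to every well, and the strong response at 20 nM shows that the cells had room to respond further. A potentiator therefore had its chance to show itself.

Calculate 2^(−ΔΔCt) against your vehicle as usual, report no induction at 5 to 80 µg/mL, state the medium's composition, and start on your next extract.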